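Weeks after losing an inhibitory receptor subunit from certain hypothalamic neurons, an adult mouse grows obese and loses its daily feeding rhythm. Altered signalling seems responsible, but by then the neurons may be dying, probably from overexcitation. Any intervention pushed far enough can disable the system through which its effect is read.

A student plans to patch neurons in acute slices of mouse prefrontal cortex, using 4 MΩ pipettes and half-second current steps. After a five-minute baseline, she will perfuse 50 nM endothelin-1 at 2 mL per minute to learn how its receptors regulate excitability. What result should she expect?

She too is pressing a whole tissue beyond any established tolerance, so a general breakdown could appear as a specific loss. Concentration replaces the weeks of exposure, and lost spikes replace the lost rhythm.

The weak point is particular to this peptide: it constricts vessels even in slices. In the amygdala, 1 nM or more does so, destabilizing recordings, probably by displacing tissue, and eliminating spikes. She should suspect that cortex will also fall silent, without that demonstrating neuronal receptor signalling. Counting surviving cells would not clear the result, since movement need kill nothing.

She should instead begin near 200 pM, adding 100 µL of 100 nM stock to 50 mL of bath. Amygdala recordings last over half an hour at that dose, with firing only partly reduced. For cortex, she must confirm that a large neighbouring vessel keeps its diameter and series resistance stays within 15% for 30 minutes, and lower the dose if either test fails.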